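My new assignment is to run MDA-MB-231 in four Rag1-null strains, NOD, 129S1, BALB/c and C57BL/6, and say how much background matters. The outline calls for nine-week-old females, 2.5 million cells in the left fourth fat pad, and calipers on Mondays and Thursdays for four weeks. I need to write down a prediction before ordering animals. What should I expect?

The outline varies the host four ways and never varies where host and graft meet. If local conditions can override differences between individuals, my answer will describe that meeting place as much as the hosts, and I'll have no way to tell from the data.

Reasoning alone won't tell me which location flattens which difference. For this line, the known pattern is little separation in the fat pad, with flank tumors running from NOD down through 129S1 and BALB/c to C57BL/6. Perhaps mammary tissue makes up for a poor host, but that is untested, and sex and surgery cloud the comparison. So I predict overlapping curves, and a temptation to report that background hardly matters.

I'll ask to split every strain at random between flank and fat pad, with age, dose and cell preparation matched. Moving everything to the flank would risk missing effects like that of host integrin α11, which can be visible only in the fat pad. I'll fit log volume with a random effect for mouse and test strain by site directly. NOD should beat C57BL/6 in the flank if the assay is working. Wherever the curves coincide, I'll record a null for that site only.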